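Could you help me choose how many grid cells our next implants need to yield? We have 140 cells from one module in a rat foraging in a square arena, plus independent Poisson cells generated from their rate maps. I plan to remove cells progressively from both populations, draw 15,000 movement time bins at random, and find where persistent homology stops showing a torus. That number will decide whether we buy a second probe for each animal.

Your plan could overestimate the cells you need. Random bins largely erase a recorded torus, which shows best in the most active population vectors. Plain Poisson cells do the opposite. High activity probably marks reliable oscillation peaks in the rat, but chance spikes in the simulation.

At every cell count, do the following.

1. Add a simulation with all rates multiplied by one rectified sum of cosines, scaled to average one. Use your spike spectra's peaks, typically near 4 and 8 Hz.
2. From all three datasets, take both the 15,000 most active movement vectors and 15,000 random ones.
3. Reduce each subset identically, for example to six principal components and 1,200 points chosen by density, and compute homology through H2.
4. Require two long H1 bars and one long H2 bar that coexist and exceed your shuffles.
5. Repeat over about 20 simulations and draws, and plot all six curves.

Base the purchase on the recording under the rule that reveals its torus, and check that the oscillating control favors that rule too. The effect's size is poorly established, so let your own curves supply the number.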